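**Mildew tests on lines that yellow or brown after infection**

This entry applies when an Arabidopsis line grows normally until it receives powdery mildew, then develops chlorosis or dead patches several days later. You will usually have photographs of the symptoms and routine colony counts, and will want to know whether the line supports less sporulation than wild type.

Spore density can govern how soon tissue dies, so sparse day-five counts may miss resistance.

1. Apply about 100 conidia/mm² to both genotypes to bring lesions forward.
2. Stain on day seven, or about three days after lesions emerge, so late effects can register.
3. Divide conidiophore counts by the area examined, because colonies merge. Sample randomly and include dead or empty fields to avoid bias.
4. Run 1 conidium/mm² alongside, scored per colony on day five, to catch earlier resistance.
5. Pilot each new line, because these settings come from one mutant.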